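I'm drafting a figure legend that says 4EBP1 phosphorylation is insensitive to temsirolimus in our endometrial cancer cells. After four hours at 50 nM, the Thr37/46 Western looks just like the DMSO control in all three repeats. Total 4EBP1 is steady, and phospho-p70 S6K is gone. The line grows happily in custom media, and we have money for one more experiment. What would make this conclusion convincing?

Hold that legend until you have measured the one-phosphate and two-phosphate forms individually. Your antibody probably sees both, and temsirolimus could lower the second while raising the first. That is only a possibility in your line, but another blot with this antibody won't settle it.

Spend the money on SILAC with peptide immunocapture:

1. Combine equal protein from light DMSO cells and Lys8/Arg10-labelled temsirolimus cells.
2. Prepare a desalted tryptic digest from 200 µg of denatured, reduced and alkylated protein.
3. Pull down peptides overnight in the cold with that same Thr37/46 antibody, covalently linked to beads. Separately pull down an unmodified 4EBP1 peptide.
4. Wash, elute with CHCA and acquire MALDI spectra, confirming identities by MS/MS. The extra phosphate adds 79.97 Da, and heavy partners gain 8 Da per lysine and 10 Da per arginine.
5. Work out heavy/light for each phosphoform and divide by the unmodified peptide's ratio.

Repeat with the labels reversed. Write "insensitive" only if neither form shifts beyond your replicate variation.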